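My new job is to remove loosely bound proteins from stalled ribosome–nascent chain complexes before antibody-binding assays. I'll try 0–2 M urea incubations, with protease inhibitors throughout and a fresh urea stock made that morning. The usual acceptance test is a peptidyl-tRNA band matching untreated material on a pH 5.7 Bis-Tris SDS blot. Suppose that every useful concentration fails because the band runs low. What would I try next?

Carbamylation is the obvious suspect with urea, but a fresh stock should contain very little cyanate.

I'm less sure of the test, which requires a treated conjugate to match an untreated one. Treatment can leave a lasting mark on how a conjugate migrates without shortening its protein. If my tRNA-linked chains behave that way, I'd be throwing out sound preparations, and adding more inhibitors would achieve nothing.

I should question the failure before changing the wash. Intermediate urea concentrations can make peptidyl-tRNA run faster even in SDS. That's unexplained, and documented for just one protein, so I'll check mine by digesting a portion of each incubated sample with RNase A and loading it beside the rest.

If the digests are level at the free-chain position and the undigested bands stay above them, the shift depends on tRNA, and I won't count it as cleavage or unfolding. If they are uneven, I'll look into incomplete digestion, proteolysis and gel distortion. From then on, I'll judge chain length from the digested lanes.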